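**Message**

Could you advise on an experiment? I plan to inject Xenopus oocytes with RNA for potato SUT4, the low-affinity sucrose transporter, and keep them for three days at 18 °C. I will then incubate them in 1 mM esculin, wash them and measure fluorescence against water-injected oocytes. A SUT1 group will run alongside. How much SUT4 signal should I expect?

**Reply**

Your two targets differ in sensitivity but will get the same challenge. When that challenge suits the more sensitive one, the other may show no detectable response despite being fully capable. People testing touch in rats encounter this: filaments strong enough for a paw often fail to move the chin of a feeding animal, although heavier ones succeed.

Your 1 mM esculin is a paw-strength stimulus, suited to SUT1. I suspect that SUT4 could resemble the water controls, tempting you to blame the RNA or the protein.

In yeast, functional potato SUT4 can remain at background at 1 mM and become measurable at 8 mM and pH 5, probably because more transporters are occupied. Even there, labs disagree, so I cannot promise a size in oocytes.

Run 1, 2, 4 and 8 mM with water-injected controls at each, trying pH 5 if the oocytes tolerate it. Check that the esculin remains in solution. Genuine uptake should fall with 20 mM sucrose more than with equal glucose or sorbitol. If nothing appears, try radiolabelled sucrose before giving up on the protein.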